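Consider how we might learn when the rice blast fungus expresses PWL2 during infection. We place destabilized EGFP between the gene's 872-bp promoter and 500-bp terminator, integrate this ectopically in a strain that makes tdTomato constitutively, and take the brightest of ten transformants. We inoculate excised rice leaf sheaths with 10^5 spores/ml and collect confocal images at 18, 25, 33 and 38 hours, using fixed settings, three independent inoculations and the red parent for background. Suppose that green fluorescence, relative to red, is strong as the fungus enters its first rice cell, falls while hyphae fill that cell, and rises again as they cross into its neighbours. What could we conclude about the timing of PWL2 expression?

Let's start with what we are dividing by. Green turns over quickly, whereas tdTomato is stable, so the two respond differently to growth, and accumulating red could lower the ratio without any change at the PWL2 promoter. Depth doesn't cancel perfectly either, because tissue attenuates green more than red. Both could exaggerate the fall. To explain the rebound, though, red would have to drop sharply, or the hyphae become much shallower, just as they cross a wall. That is unlikely with a stable constitutive marker in hyphae spreading mostly through one epidermal layer, and we can check by viewing the channels separately.

Next we ask whether an ectopic fragment in our brightest transformant keeps the native gene's timing. Extra copies or a favourable insertion site could easily raise the amplitude. Creating two peaks, each matched to entry into a host cell, would require neighbouring regulatory DNA with that same specific behaviour, which is much less likely. A second transformant would settle this cheaply.

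We can therefore conclude that PWL2 regulatory sequences drive expression in waves: high on entry into the first cell, reduced during growth within it, and induced again as hyphae move into its neighbours. The native gene most likely does the same. Destabilized EGFP is what makes the dip visible, although maturation and decay make fluorescence lag transcription, and four time points identify stages rather than exact switching times. We haven't identified the inducing signal or measured how long secreted Pwl2 persists.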